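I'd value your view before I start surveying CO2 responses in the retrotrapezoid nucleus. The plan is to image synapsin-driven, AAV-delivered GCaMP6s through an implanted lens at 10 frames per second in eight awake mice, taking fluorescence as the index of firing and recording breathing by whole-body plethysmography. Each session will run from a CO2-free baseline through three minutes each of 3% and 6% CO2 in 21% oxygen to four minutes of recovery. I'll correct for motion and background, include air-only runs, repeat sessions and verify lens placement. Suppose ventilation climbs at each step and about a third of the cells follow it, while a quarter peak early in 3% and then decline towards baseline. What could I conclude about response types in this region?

The climbing ventilation tells me the stimulus worked at both steps, so the cells that fade are doing so while respiratory drive is still high. Could their decline come from the indicator? GCaMP6s blurs firing over a second or two, which is far too brief to create a rise and fall over minutes. Bleaching would show in your air-only runs, and dimming from acidification or blood flow should affect neighbouring cells broadly alike, yet a third keep getting brighter. Repeat sessions will show how consistently each cell keeps its pattern.

Synapsin labels neurons generally, and their activity includes synaptic input, so your description will apply to neurons in this region, whether or not they sense CO2 themselves.

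I'd conclude that the region's responses in awake mice are heterogeneous, with at least two patterns. About a third of the sampled neurons give a graded response that tracks CO2 and ventilation, and about a quarter give an adapting response that marks the onset of the rise.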